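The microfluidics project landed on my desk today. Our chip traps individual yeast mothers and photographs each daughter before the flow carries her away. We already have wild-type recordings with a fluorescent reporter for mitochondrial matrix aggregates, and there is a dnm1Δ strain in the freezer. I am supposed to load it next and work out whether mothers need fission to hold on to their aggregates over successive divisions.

That strain alone could fool me on any instrument. Its unopposed fusion builds nets that concentrate aggregates, so retention may look normal or better even if fission normally helps. Dividing by mitochondrial volume cannot correct such uneven loading.

I will make tubular dnm1Δ fzo1Δ my main comparison with wild type, deleting DNM1 first to preserve mitochondrial DNA. I expect slower clustering and more daughters with aggregates. I will add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe residual clustering. Both also lack fusion, so my conclusion must concern remodeling as a whole.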